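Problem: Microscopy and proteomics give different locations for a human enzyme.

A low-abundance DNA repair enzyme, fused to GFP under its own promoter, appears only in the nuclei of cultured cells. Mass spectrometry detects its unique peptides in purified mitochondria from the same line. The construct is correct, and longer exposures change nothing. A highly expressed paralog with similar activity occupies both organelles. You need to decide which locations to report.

Possible cause: An abundant, redundant paralog can leave one pool of a scarce protein invisible, even with sensitive imaging. The parental line alone cannot rule out mitochondria.

Remedy: Change the genetic background first.

1. Obtain a healthy, verified knockout of the paralog.
2. Transfect knockout and parental cells in parallel with the unchanged native-promoter fusion. This comparison matters most.
3. Separately, give parental cells a strong-promoter fusion.
4. Run tagged paralog as a positive control, and define background with mitochondrial dye alone in each line.
5. After about 24 hours, image single optical sections at identical settings chosen for faint mitochondria. Score the proportion of positive cells per transfection.

Interpretation: Signal in both the knockout and the overexpressing cells supports the proteomics. Signal only with the strong promoter may reflect mistargeting. Measure the enzyme's transcript to check for compensation, and name the conditions that revealed each location.

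Caution: Support for this remedy comes from one plant protein pair, and the mechanism is unknown. Test it in your cells by restoring the paralog.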